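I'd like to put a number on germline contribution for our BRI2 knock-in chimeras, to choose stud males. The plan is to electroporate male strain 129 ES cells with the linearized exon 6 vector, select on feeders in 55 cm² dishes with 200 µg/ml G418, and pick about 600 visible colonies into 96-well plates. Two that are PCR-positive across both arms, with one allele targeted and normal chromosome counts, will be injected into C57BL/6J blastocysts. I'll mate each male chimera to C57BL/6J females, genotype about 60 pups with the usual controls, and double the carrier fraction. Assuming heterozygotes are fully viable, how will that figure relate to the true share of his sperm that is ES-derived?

A heterozygous ES-derived germ cell passes the knock-in to half its sperm, while host-derived sperm never carry it. With equal fertilising ability and viability, the carrier fraction is therefore half the ES-derived share.

That assumes the injected cells are all targeted. Could a PCR-positive colony be mixed? That would make your figure too low, but G418 removes cells without the vector, so substantial contamination would generally require a resistant random integrant growing into the colony you picked. Colonies roughly a millimetre across, even at a hundred or two per dish, cover only a few percent of 55 cm². Overlaps are uncommon and usually visible, so I would not correct for this. With an agouti 129 line, your litters also show it for free, since about half the agouti pups should be carriers.

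Sampling sets the precision. If half a male's sperm is ES-derived, you expect 15 carriers among 60 pups, with a standard deviation of about 3.4. After doubling, that gives roughly 50% plus or minus 22 percentage points at 95% confidence. A fully ES-derived male can even score above 100% by chance.

Your doubled fraction will be an essentially unbiased estimate of the true share, good enough to separate strong transmitters from weak ones, though not to rank males within about 20–30 points of each other.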